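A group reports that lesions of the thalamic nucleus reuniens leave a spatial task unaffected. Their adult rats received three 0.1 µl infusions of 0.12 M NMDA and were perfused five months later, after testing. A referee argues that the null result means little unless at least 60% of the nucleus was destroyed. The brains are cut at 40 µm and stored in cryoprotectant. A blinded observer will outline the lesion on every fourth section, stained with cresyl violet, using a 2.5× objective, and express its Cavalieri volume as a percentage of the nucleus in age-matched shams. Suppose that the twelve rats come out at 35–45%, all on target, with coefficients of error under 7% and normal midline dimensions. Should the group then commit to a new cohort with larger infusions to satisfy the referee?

The referee is asking how much of the nucleus was lost, while the observer measures how much tissue still looks damaged five months later. I need to know whether those agree. Sampling noise will not turn 40% into 60% with coefficients of error under 7%, and the placements are on target. Blinding guards against expectation, but none of this excludes a bias shared by every outline.

Collapse of the lesion is my first concern, because dead tissue is cleared and a shrunken scar would be divided by a full-sized sham nucleus. Normal midline dimensions argue against gross collapse, although they could miss local contraction in so small a structure.

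What makes the boundary visible at 2.5× is mainly the density and texture of Nissl staining, and cresyl violet stains glia as well as neurons. NMDA kills neurons while leaving much of the tissue framework, and by five months the early reaction has subsided. A region depleted of neurons but populated by glia could pass for spared tissue, especially at a margin with scattered survivors, though laboratories report mixed results on how much cresyl violet misses. The observer might therefore outline only the obvious core, giving consistent, well-centred values of 35 to 45% with normal dimensions. Lesions that really are small would give the same result, so I cannot claim that the threshold has been met, only that this measurement has not ruled it out.

Larger infusions would cost months and animals, and would risk damaging neighbouring nuclei. Meanwhile, three quarters of the sections should still be in cryoprotectant.

I am confident that the group should not commit yet. I would stain a spare series for NeuN and make blinded optical fractionator counts of surviving neurons throughout reuniens in lesioned rats and shams, since total number is insensitive to both gliosis and shrinkage. Loss of at least 60% would answer the referee, and only a confirmed shortfall would justify a new cohort.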